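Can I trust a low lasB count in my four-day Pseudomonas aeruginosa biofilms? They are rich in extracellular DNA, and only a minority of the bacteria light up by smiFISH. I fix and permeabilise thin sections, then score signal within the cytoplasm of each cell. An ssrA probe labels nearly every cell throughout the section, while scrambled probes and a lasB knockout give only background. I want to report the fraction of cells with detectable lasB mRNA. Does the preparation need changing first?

Best answer: No, you can go ahead and count. Extracellular DNA causes false negatives when the transcript being sought is itself bound to matrix fibres, probably in RNA:DNA hybrids that keep probes from pairing with it. That situation calls for a titrated, partial DNase I digestion before hybridisation. You are scoring cytoplasmic RNA, which is not bound to those fibres, so the digestion should be unnecessary. Access to your target depends on ordinary permeabilisation, and the widespread ssrA labelling shows that probes are getting in.

Outline the cells using a channel other than lasB. Set a detection threshold from the knockout and scrambled-probe sections, and hold it and the microscope settings constant. Divide the number of lasB-positive cells by the total number scored, sampling fields at all depths. Calculate this fraction separately for each independently grown biofilm and show the spread.

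Expression often varies across a biofilm, so a positive minority is plausible. Report it as the fraction with detectable transcript, just as you proposed.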